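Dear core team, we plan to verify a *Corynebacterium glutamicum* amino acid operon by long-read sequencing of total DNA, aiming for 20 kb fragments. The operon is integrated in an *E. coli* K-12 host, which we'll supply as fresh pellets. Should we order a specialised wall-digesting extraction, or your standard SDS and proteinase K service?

Asking for long DNA from a mild lysis can be troublesome, because a resistant envelope keeps its contents unless forced, and force fragments them. *C. glutamicum* cells pose that problem: detergents fail and beads can leave 2–8 kb. For them we combine detergents with Zymolyase, whose protease component may account for the release of roughly 20 kb DNA.

That difficulty belongs to the envelope, however, and your pellets will be *E. coli*. The operon's origin doesn't give its host a corynebacterial wall, and K-12 lyses readily in SDS. Please choose the standard service. We'll digest with proteinase K, extract and precipitate as we normally do for long reads.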